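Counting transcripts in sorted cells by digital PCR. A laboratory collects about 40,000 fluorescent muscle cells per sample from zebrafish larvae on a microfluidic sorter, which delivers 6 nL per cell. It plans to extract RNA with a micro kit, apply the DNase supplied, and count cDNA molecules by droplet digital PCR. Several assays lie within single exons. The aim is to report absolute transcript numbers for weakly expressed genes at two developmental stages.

An assay within one exon gives the same positive droplet for genomic DNA as for cDNA. Digital counting therefore depends on DNA removal just as qPCR does, and a bundled DNase does not guarantee it. At low input, RNAqueous Micro can leave DNA that partly survives even a second digest, whereas the gDNA Eliminator column of RNeasy Plus Micro removes nearly all of it unaided.

Begin with RNeasy Plus Micro and sort directly into lysis buffer to protect the RNA. The cell limit is buffer volume divided by volume per cell, so 350 µL accepts about 58,000 cells here. Larger collections need more buffer.

Next, pilot the removal at 40,000 cells. Make about five extractions with the removal step and five without. Divide each eluate and treat half with a heat-labile, double-strand-specific DNase, such as Heat&Run, which requires no cleanup.

Run qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. Use an ordinary reference gene, with primers that amplify genomic DNA, and a multicopy repeat. The repeat matters because its many copies remain detectable when the gene assay already looks blank. Within each assay, the fraction of DNA remaining is approximately 2^(Cq untreated − Cq treated).

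A weak signal from the repeat alone indicates traces, and extra digestion is optional. If the ordinary gene also amplifies, add the digest and test again before counting transcripts.

Finally, measure yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. Since that score mainly reflects ribosomal RNA, also assay both ends of one transcript in oligo-dT-primed cDNA. Cq(5′) − Cq(3′) should be around one cycle or less, depending on the assay.

The kit preference rests on limited evidence from whole embryos and does not show that columns always outperform DNase. Larger inputs may saturate the column, so repeat the pilot whenever input or tissue changes.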